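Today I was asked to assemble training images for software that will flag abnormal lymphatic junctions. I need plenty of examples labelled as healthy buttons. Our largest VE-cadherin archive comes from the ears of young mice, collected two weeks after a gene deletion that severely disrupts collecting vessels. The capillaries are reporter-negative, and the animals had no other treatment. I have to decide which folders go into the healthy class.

Those capillaries kept the gene, but they empty into damaged vessels, and two weeks of that can be enough to disorganize buttons. If I label by genotype, I may teach the software that damage is healthy. I will build the healthy class from tamoxifen-treated Cre-negative littermates and hold the mutant capillaries aside. The effect is known only from images, so I cannot guess what fraction is affected. I will measure button length, spacing and orientation blind, and label the held-out images against the littermate ranges.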